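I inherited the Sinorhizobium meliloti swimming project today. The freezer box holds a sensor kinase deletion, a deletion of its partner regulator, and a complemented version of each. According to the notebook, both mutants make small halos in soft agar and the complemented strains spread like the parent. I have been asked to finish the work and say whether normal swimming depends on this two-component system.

Nothing in this box actually lacks the whole system. Each mutant keeps one protein, which might slow swimming by exchanging phosphate with the wrong partners. Putting the missing gene back would cure that too, so the rescues cannot settle my question.

I need a clean, unmarked deletion of both genes, plus that strain with both restored at near-native levels. I will run them on the same batch of agar as the parent, singles and existing complements, with empty vector wherever appropriate.

Before measuring, I will choose the smallest halo reduction that matters. If the double falls short and the pair rescues it, normal swimming needs the system. If its confidence interval rules out that reduction, the system is dispensable on this agar, however poor the singles look. I would then add each gene back alone to see whether small halos return, and check partner and neighbouring transcripts for artefacts.

There is too little evidence to say how common that outcome is. Until I have tested it, I will report only that either deletion impairs swimming.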